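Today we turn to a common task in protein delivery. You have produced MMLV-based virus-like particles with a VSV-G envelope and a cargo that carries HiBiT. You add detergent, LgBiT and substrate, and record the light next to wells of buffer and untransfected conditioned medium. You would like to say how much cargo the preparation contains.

A quick answer could report cargo that is not there. Untagged particles can themselves generate light in this assay, which particle-free blanks never reveal. For scarce cargo, that may be your whole signal.

Prepare about three independent, matched batches without the tag, and read them on the same plate. Subtract buffer throughout. Staying in the linear range, scale their signal to your sample's capsid content and subtract it too. Quantify only a remainder greater than three standard deviations of those scaled controls. Anything less is undetected above particle background.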